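A blank that contains nothing lets one special feature take credit for everything a sample does. Consider particles built to carry proteins into cells, with the cargo tagged so that it produces light in an assay. Untagged particles can give light as well, possibly because their proteins weakly stimulate the detection enzyme. Against plain buffer, scarce cargo can look far more plentiful than it is. The informative blank keeps the particles and loses only the tag.

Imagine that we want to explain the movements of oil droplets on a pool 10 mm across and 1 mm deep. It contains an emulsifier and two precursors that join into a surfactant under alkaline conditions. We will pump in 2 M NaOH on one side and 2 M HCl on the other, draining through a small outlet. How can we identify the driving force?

Once again, the feature of interest comes with a good deal of other matter. Surfactant formation is the tag, the concentrated feeds are the particles, and motion is the light. An undisturbed pool as the blank would lead us to attribute every swirl to surface tension.

Yet the feeds can turn twin vortices when no surfactant is made, so flow heading away from its supposed source settles nothing. Run both feeds unchanged while withholding each precursor in turn, and judge circulation and clustering separately. Expect the first to remain and the second to vanish.

That identifies what needs the surfactant, but leaves the vortices unexplained, since heat, salt and emulsifier are all still present. Buoyancy is one candidate. To test it, match the densities of both feeds and the pool with an additive of little surface activity. If buoyancy is responsible, the circulation should weaken.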